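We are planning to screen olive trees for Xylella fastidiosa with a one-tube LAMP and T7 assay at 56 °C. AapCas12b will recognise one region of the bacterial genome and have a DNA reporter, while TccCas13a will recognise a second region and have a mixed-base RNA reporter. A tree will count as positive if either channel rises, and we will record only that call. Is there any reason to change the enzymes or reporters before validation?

Your signals arise when an enzyme recognises its target and starts cutting labelled reporters. Activated AapCas12b can cut the mixed-base RNA reporter too, an effect seen in some labs' mixtures but not all. That matters when the channels stand for different diagnoses. Both of yours mean Xylella, and either one counts, so an RNA signal produced by Cas12b still gives the correct call. Running each region alone during routine validation will show whether your channels overlap, and blanks and uninfected olive DNA should stay dark as usual. Go ahead with the enzymes and reporters you have chosen.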